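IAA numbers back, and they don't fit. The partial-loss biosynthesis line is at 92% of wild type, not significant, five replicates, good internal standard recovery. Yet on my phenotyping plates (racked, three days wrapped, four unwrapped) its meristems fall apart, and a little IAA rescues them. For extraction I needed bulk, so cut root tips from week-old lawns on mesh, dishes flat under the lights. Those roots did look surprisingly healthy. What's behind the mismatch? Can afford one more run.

Most likely you measured roots that didn't have the phenotype. The phenotyping seedlings grew vertically and went from dark to light, while the lawns grew flat, crowded and lit, and looked healthy. A partial-loss line can make enough IAA in one condition and fall short in another, so the 92% may be accurate and say little about the failing meristems.

My first suspect is the combination of vertical plates and the dark-to-light transfer. The mild biosynthesis mutant wei8 can look nearly normal flat in the light, yet lose gravitropism and meristem organization when grown your way. The reason is unknown, and your line may differ, so check both factors. Next is the lawn itself, where crowding and mesh change ethylene, moisture and contact with the medium. Finally, a deficit confined to the meristem could be diluted by long tip cuts, although that wouldn't explain the healthy roots.

Before spending the run, do a plate-only pilot with both genotypes on the same medium. Compare wrapped and unwrapped starts, each as sparse rows on vertical and flat plates, and add wrapped vertical plates with mesh. Check meristems daily from day three with propidium iodide. If collapse is strong only on wrapped vertical plates, you need both factors, and just wrapping your flat lawns won't do. If even flat, lit rows collapse, suspect that crowding or mesh protected the lawns. You'll also learn when collapse starts and whether mesh is safe for bulking up.

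For the run, use the exact phenotyping conditions, keeping plates vertical throughout, with rows on mesh if it passed. Harvest just before visible collapse, because afterward low IAA could simply reflect lost meristem cells. Cut a consistent 1 to 2 mm, at the same time of day, and freeze immediately. Take five pools per genotype, and leave some seedlings on each plate until day seven to confirm the phenotype before submitting. Ask the facility for its minimum input first, as sensitive LC-MS/MS often needs only a few milligrams. If the budget stretches, include lawn samples to test the condition effect directly.

If you can't collect enough, or IAA is still unchanged, image R2D2 or DR5 across the transfer, which can reveal a local deficit that extraction averages away.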